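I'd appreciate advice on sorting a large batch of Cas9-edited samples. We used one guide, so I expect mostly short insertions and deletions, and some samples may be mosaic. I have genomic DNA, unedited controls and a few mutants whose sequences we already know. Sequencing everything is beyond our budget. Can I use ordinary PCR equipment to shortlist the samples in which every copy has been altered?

Yes. Use nested PCR with a primer specific for the unedited allele, and look for missing bands. Calibration determines whether this works, because standard Taq buffer, with 1.5 mM MgCl₂, can let short indels amplify as though unedited.

Begin with a conventional 400–500 bp PCR across the cut. If that fails, you cannot distinguish a bad reaction from a large deletion. Place your 20-base inner primer on the protospacer, finishing immediately before the PAM or on its first base, with a reverse primer of comparable Tm 150–200 bp away.

Now give your unedited controls and known mutants, including a one-base indel, two tests. Do both, since nobody knows why hotter annealing is sufficient in only some labs.

The first is a temperature gradient in your usual mix. Try 16–30 cycles, and include 62–65 °C and Tm +4 °C.

The second is a series at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Start from magnesium-free buffer (10 mM Tris pH 8.3, 50 mM KCl), with 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng outer product per 25 µl. Hold template and dNTPs steady, as each dNTP ties up roughly one magnesium ion. Program 1 minute at 95 °C, followed by 40–45 rounds of 15 seconds at 95 °C, 10 seconds near or above Tm and 40 seconds at 72 °C.

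Choose a concentration barely above wild-type failure, typically 0.8–1.0 mM, where three wild-type replicates succeed and mutants give nothing. Should that margin prove too tight, try a mismatch-discriminating Taq in its own buffer. Confirm with mixed templates that about 1% wild type still shows, so mosaics register.

Run your batch and unedited controls under standard and selective conditions. Sequence outer-positive, selective-negative samples, as in-frame changes may leave working protein. Expect to overlook some indels that spare the five bases before the PAM.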